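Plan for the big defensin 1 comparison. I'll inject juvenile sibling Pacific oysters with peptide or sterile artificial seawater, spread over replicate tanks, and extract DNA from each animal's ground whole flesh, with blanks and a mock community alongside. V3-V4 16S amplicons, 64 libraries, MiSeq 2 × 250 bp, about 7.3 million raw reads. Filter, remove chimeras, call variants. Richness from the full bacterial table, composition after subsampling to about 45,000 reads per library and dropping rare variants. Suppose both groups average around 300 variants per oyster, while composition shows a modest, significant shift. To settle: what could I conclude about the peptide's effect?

Could shallow sequencing be hiding a difference in richness? I have roughly 114,000 raw reads per library, and even 45,000 is ample for about 300 variants. A variant making up 0.01% of the reads would be expected four or five times at that depth, so it would usually be seen. Richness should be near its plateau, with only the rarest types missed in both groups. Composition is compared at equal depth and rests on commoner variants, so undersampling would not explain the shift.

I could conclude that big defensin 1 modestly changes the relative composition of the oyster's bacterial community, with no detectable change in richness, which stays near 300 variants per animal.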